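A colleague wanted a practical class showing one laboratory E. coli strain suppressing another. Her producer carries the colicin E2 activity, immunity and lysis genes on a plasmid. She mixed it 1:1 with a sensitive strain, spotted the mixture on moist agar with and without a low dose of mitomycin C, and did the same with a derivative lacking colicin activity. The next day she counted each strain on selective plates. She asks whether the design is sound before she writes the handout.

The design is sound, and she can analyse the counts as they are.

The thing to check in an induction assay is whether the bacteriocin can leave the cell. With a protein such as syringacin M, which has no known dedicated lysis gene, transcription can rise without any suppression of the neighbours. That case calls for drying the established mixture to free the protein and then letting it regrow. Her plasmid, however, carries the lysis gene. SOS induction drives both synthesis and release of colicin E2, so a drying step would only add unrelated deaths.

For each replicate, she should calculate log10(sensitive CFU with the inactive derivative / sensitive CFU with the producer), keeping induced and uninduced plates separate. A value of 1 means tenfold suppression. Uninduced plates may also score above zero, because some cells enter the SOS response spontaneously.

She should also confirm from the control mixture that mitomycin C leaves enough sensitive cells to count. With that routine check made, the protocol can go into the handout.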